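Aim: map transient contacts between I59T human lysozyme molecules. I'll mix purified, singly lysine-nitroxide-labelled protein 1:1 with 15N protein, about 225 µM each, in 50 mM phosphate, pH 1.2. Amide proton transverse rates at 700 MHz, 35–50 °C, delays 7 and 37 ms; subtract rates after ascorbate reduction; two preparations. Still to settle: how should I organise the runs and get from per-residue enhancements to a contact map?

Nitroxide enhancement falls as r⁻⁶, and only the 15N protein is observed, so it reports close intermolecular approaches. Random collisions also contribute, but at 225 µM label they should add roughly a few tenths per second at most, too little to mimic contact patches of several per second.

For each preparation, I'll record interleaved delays at every temperature, reduce completely, and repeat with matched pH and settings. Then R₂ = ln(I₇/I₃₇)/0.030 s, and Γ₂ = R₂(oxidised) − R₂(reduced). I'll propagate noise, exclude overlapped peaks, and map residues exceeding twice their error in both preparations onto the structure. Clusters identify surfaces that approach the partner's labelled lysine at each temperature.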